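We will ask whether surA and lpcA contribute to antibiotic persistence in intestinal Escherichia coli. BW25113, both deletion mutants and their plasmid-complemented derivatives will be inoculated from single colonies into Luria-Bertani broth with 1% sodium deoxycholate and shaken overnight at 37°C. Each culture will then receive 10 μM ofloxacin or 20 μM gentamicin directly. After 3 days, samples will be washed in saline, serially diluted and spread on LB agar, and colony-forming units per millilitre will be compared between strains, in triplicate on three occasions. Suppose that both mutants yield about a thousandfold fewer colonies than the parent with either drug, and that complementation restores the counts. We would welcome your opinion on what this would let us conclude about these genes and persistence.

Deoxycholate is a detergent that E. coli withstands largely through an intact outer membrane. SurA chaperones outer membrane proteins, and LpcA is needed to make the heptose of the lipopolysaccharide core, so losing either makes cells sensitive to bile salts. In 1% deoxycholate, both mutants are likely to grow poorly or die while the parent reaches stationary phase.

The strains would therefore meet the antibiotics at different densities and in different physiological states. With only final counts, a culture starting a thousandfold lower would look like one with a thousandfold persistence defect. Complementation cannot separate these explanations, because it also restores detergent resistance.

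The result would show that the genes are needed for recovery after combined deoxycholate and antibiotic exposure, but would not establish a role in persistence. Grow the strains without deoxycholate to a comparable stage and density, count them just before dosing, and follow the surviving fraction over time alongside drug-free cultures. Measure MICs too, since these mutants are more permeable. A lower survivor plateau at comparable multiples of the MIC would support a persistence defect.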